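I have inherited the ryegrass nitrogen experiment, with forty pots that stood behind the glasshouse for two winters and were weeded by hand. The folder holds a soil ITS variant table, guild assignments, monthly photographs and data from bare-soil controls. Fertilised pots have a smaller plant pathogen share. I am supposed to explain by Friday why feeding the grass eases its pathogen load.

The obvious thing is to regress the share on nitrogen and write about better-defended plants. But that assumes these fungi live on ryegrass, and the database promises only that they attack some plant. After two winters there is probably moss, which nobody removes when weeding. Nitrogen might simply have disadvantaged one moss parasite. Finding it absent from bare soil would settle nothing, because bare pots also differ in light, dampness and inhabitants.

I will first rank variants by their fertilised-minus-unfertilised difference in mean share, divided by the same difference for the guild. Next I will check the leaders' identities and published hosts. Then I will rerun abundance and diversity, dropping the top variant and any specialists on other plants, and put these effect sizes beside the originals.

Should the effect leave with a moss specialist, Friday's report will describe that fungus's response and claim nothing about ryegrass. Should it rest on ryegrass pathogens, I can propose mechanisms.

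Moss is only a suspect so far. I can score its cover from the photographs and see whether the variant tracks it, but confirming the host needs separate moss and grass samples.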